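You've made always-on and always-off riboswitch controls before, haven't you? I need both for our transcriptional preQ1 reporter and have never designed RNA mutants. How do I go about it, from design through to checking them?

I haven't done bench work myself, but the standard approach is to break the terminator for always-on and the antiterminator for always-off. That assumes your switch, like the Bacillus subtilis queC one, terminates when preQ1 binds.

First map the aptamer, antiterminator and terminator using published structures and RNAfold, marking the bases they share. Then make two versions of each control, since designs can misfold:

- For always-on, put three or four mismatches in the terminator's 3′ arm, or delete that arm and the U-tract.
- For always-off, change three or four antiterminator bases outside the terminator, or delete the upstream leader, keeping the whole native terminator.
- As a useful extra, change the conserved cytidine that pairs with preQ1 to uridine, which tests whether the response requires binding.

If you have to change shared bases for always-off, add terminator base-pair flips one at a time from each end of the shared stretch. Check each terminator without the upstream leader, because even a few flips can make a fully paired hairpin leak.

Refold each full design to catch unintended pairing, and leave the promoter and ribosome binding site alone. Build them by inverse PCR, then sequence the whole plasmid.

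Assay three colonies each beside wild type and empty vector, with no ligand and roughly 0.1 to 100 µM preQ1, normalising to OD. Both controls should be flat, near or beyond the wild-type extremes. If an off mutant stays bright, use the native terminator-only version.

Cells that make their own preQ1 can repress wild type before you add any, so use a synthesis mutant such as a queC deletion if you can.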